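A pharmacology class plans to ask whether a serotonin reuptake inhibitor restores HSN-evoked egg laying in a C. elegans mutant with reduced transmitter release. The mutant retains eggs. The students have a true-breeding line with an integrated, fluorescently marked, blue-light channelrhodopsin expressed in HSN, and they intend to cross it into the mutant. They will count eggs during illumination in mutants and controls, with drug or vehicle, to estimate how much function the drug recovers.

**Question 1. Is it enough for all groups to be homozygous for the same transgene?**

No. A homozygous channelrhodopsin integrant can disrupt HSN development. With the egl-6p::ChR2::YFP integrant wzIs30, some homozygotes have abnormal HSNs and a small percentage are visibly egg-laying defective, while heterozygotes look normal. That knowledge is observational, with no counts behind it, and another insertion should be presumed neither safe nor harmful. A common transgene cancels a side effect only when it acts equally in both backgrounds. If the mutant were more susceptible, malformed neurons could make the drug's rescue look incomplete. Removing egg-laden animals would not solve this, because the mutation also causes retention.

**Question 2. How should the animals be produced and tested?**

Use heterozygotes. For each genotype, build a strain homozygous for the transgene and another lacking it, both homozygous for lite-1 and any other mutation in that group. At 20°C, mate transgenic males to nontransgenic hermaphrodites and pick progeny with the fluorescent marker. Repeat the cross for each session, as selfing yields homozygotes.

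Dilute 100 mM all-trans retinal in ethanol to 0.4 mM in OP50 culture, spread 200 μl on each 60 mm NGM plate, and grow for 24 hours at 25–37°C. Include no-retinal plates. Transfer late L4 hermaphrodites and test them 24 hours later, with drug or vehicle exposure timed identically across genotypes. Count eggs over 60 seconds of 470 nm light at 3.2 mW/cm².

**Question 3. What should the class look at if its line is not wzIs30?**

It should examine HSN morphology in unselected heterozygotes of both genotypes, since choosing healthy-looking animals would hide defects. Normal-looking HSNs are the result to hope for, and a transgene that leaves them abnormal with one copy must be replaced. With normal morphology, the class should estimate rescue from drug-treated and vehicle-treated heterozygous cross progeny.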